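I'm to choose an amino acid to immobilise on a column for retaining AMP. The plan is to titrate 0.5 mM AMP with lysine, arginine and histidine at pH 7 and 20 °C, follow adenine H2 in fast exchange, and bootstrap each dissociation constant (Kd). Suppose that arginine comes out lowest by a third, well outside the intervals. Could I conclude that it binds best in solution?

Every number in that comparison would pass through the same early decision, which is where to watch. Resampling afterwards never revisits such a decision, so its share of the uncertainty goes missing. I'm reminded of brain-scan denoising that starts from a random seed: resampling participants from one run looks reassuring, yet another seed can reorder the competing pipelines.

H2 is my seed. Another AMP proton could put histidine first, and I might order the wrong resin on the strength of narrow intervals. I can't predict which way it would go, and why protons disagree isn't known. Nor are they interchangeable as seeds are. Small or almost linear shifts often produce the wildest values, so a plain average won't do.

I'll track H2, H8 and every resolved, nonexchanging sugar proton, and fit them individually first. Provided that the large, saturating shifts agree, I'll rank on one shared Kd per amino acid and plot the individual values around it. Otherwise I'll list apparent values by proton. Then I'll remove each proton in turn, and call arginine best only if it stays ahead. Pooling hasn't been validated for these pairs, so I'll want a second technique to agree before we buy resin.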